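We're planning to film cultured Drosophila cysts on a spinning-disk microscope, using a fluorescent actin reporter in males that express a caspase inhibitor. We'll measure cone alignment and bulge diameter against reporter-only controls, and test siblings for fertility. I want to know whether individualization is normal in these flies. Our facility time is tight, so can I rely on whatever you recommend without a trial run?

A quick verdict of "normal" from good movies could overlook defects in about half the cysts. Aligned cones, large bulges and fertility can coexist with that much failure. The combination is known from one mutant, its frequency is unknown, and filming isn't established as a way to catch it.

Book electron microscopy for both genotypes, with at least two to three testes each from males two to four days old, reared at 25°C. Pick central cysts whose mitochondrial derivatives have differentiated. Check all 64 spermatids for individual membranes, then score retained cytoplasm independently. Treat controls identically, because unfinished cysts can mimic failures.

You can use those rearing conditions and scoring rules without a pilot, and the sample is workable for large defects. Excluding small ones takes more males. You cannot rely on normal-looking movies alone, so check them against the sections.

Report a defect if either fault clearly exceeds the control level, and otherwise give counts showing no large defect detected. If you can't get sections, restrict your claim to fertility and cone appearance.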